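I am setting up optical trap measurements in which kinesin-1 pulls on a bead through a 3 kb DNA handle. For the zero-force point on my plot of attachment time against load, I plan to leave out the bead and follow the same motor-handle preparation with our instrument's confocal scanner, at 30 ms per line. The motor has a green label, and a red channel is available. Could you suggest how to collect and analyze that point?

A fluorescent track ends only when the motor escapes the microtubule, which may take several detachments. Your loose handle diffuses roughly ten times more slowly than bare kinesin, giving a detached motor longer to rebind. Using t ≈ x²/(2D), where D is the diffusion coefficient, an excursion x of tens of nanometers takes under a millisecond. Your scanner will miss it. Thus, although drag is negligible, your zero-force point may be inflated.

First, allow for durations about 1.5 times those of bare motors. That is a planning figure from limited evidence, and rebinding is an inferred explanation. Use recordings, illumination, and microtubules that would preserve the longest tracks even if the mean doubled.

Second, and most importantly, label the handle red and analyze two-color tracks separately. Much of the preparation may lack handles, so pooling could hide the difference. Green-only tracks supply your internal control.

Third, fit the two sets using one minimum duration, and bootstrap the ratio of their means.

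Fourth, calculate p = 1 − τ_bare/τ_handle. Provided gaps are brief and the intrinsic detachment rate is unchanged, this is the probability that the handle converts an escape into a hidden rebinding. Rescuing one escape in three adds half to the duration. An excellent exponential fit proves nothing here, because merged runs are also exponential.

Fifth, verify that both sets move at the same speed and that handles alone do not bind microtubules. Then shorten the handle or raise the salt, which should bring the ratio toward one if rebinding is the cause.

Finally, plot both zero-force values, and leave the trap durations unscaled. Under tension, a detached motor is pulled backward, so you can score detachments as slips down to your spatial detection limit. Comparing those intervals only with the loose-handle value could make force seem to shorten attachment more than it does.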